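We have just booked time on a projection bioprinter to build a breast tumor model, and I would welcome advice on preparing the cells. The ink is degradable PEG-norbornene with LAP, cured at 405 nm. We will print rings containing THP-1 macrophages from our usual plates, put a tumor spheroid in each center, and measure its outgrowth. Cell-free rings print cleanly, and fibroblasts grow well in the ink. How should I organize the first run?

Print the THP-1 cells as untreated monocytes and differentiate them in the rings. Your printer encapsulates cells by radical photopolymerization, which plate-differentiated macrophages may survive poorly. Healthy fibroblasts cannot rule this out, because tolerance changes even between states of one cell line.

Start with 5 million monocytes per mL of ink. After printing, incubate the rings for 72 hours in RPMI with 10% serum and 200 nM PMA, withholding PMA from a few. Wash at least twice and move to fresh medium without PMA. Only then add spheroids, so that they miss the treatment. Use cell-free, PMA-treated rings to control for carryover.

Image live and dead cells throughout the rings one, three, and seven days after printing. Dissolve spare rings in 300 U/mL collagenase and measure CD11b and CD68 by flow cytometry against your untreated rings and plated macrophages.

Reports from different labs disagree, and the support comes from one soft cast gel. Use your first session to print both cell states and compare their survival before committing any spheroids.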